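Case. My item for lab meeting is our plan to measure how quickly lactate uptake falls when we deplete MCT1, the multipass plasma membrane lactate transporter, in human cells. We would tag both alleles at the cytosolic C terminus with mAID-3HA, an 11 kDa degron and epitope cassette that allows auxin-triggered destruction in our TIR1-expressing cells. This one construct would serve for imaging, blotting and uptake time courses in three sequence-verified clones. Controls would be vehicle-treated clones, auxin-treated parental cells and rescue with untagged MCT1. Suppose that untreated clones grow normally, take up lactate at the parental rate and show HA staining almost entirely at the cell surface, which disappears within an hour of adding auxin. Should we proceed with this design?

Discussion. I expect lactate uptake to fall after auxin, and I want to attribute that to losing normally functioning MCT1. What else could give me that curve?

The tag is my first suspect. Adding 11 kDa to a multipass protein could disturb folding or trafficking, and I know that MCT1 needs its partner basigin to reach the surface. I could be depleting an already crippled transporter. But both alleles are tagged, the staining is almost entirely at the surface, and uptake matches the parental rate. That also argues against serious degradation before auxin is added. Another transporter could conceivably be compensating for inactive MCT1, but it would have to restore the parental rate in three clones, and removing inactive protein should not then reduce uptake.

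Auxin itself is a more interesting possibility. Indole-3-acetic acid is a monocarboxylate and a weak acid, so it might compete with lactate or alter the proton gradient that drives transport. Uptake would then fall while HA happened to disappear. However, the same inhibition should appear in auxin-treated parental cells, so the design already separates those explanations.

Destroying MCT1 might also drag down basigin and, with it, other surface proteins. If that collateral loss caused the decline, I would not expect untagged MCT1 simply to restore uptake, so the rescue speaks to this. Vehicle-treated clones cover drift and handling over the time course.

Could HA vanish because the tail is clipped off, leaving a working transporter behind? That could mimic depletion in both images and blots, since they share an epitope. It would not mimic a rescuable fall in uptake, though, and uptake is measured independently of the tag. Likewise, if MCT1 leaves the surface before it is destroyed, I am still timing the loss of transport after triggering its removal, which is my question.

I am fairly confident that no plausible artefact would reproduce the expected result across these controls. At lab meeting I will recommend proceeding with the single construct and the design as it stands.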